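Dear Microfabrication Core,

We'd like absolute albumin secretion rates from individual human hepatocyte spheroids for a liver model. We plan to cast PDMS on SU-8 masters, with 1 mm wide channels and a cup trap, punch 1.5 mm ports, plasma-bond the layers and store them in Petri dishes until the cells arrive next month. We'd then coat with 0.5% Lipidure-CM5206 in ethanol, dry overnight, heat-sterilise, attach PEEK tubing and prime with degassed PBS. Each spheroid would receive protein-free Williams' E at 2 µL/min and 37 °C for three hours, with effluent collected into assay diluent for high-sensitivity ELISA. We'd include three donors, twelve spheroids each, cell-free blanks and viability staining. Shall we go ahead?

An absolute secretion rate requires nearly all the released albumin to reach the collection tube. As a rough estimate, a thousand-cell spheroid might release a few nanograms in three hours, giving around 10 ng/mL in 360 µL. A sensitive ELISA can measure that. Oxygen shortage and shear are unlikely to matter with permeable PDMS and slow flow through a wide channel, and three hours without protein should be tolerable.

Adsorption is more serious. Bare hydrophobic surfaces can bind roughly a hundred nanograms of protein per square centimetre, and this medium contains no carrier to compete for those sites. Diluent protects the sample only after collection, while cell-free blanks reveal contamination but cannot reveal loss. The measurement therefore depends heavily on the coating.

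Lipidure-CM5206 is a physically deposited phosphorylcholine copolymer that works well on rigid plastics with stable surfaces. PDMS instead has mobile chains and free oligomers that migrate to its surface. After a month in air, the activation from plasma bonding will have largely disappeared, and the ethanolic coating may leave a patchy or poorly retained film on the recovered silicone. Heating could encourage further migration. The PEEK tubing is also attached after coating, so the outlet remains bare even if the channel is well protected. Either surface could remove a substantial share of the albumin, making viable spheroids from all three donors look like weak secretors.

Underestimation is a substantial risk as planned, although its size is uncertain, so two changes are warranted. First, revise the coating step by renewing the plasma treatment immediately beforehand and including the outlet tubing. Second, before the cells arrive, perfuse albumin at the lowest expected concentration through finished, sterilised devices, using the same medium, flow and duration, and proceed only if recovery is high and consistent.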